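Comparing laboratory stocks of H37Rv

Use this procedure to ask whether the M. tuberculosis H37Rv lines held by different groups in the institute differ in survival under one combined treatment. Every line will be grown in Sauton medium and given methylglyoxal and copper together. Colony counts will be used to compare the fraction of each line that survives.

Separate schedules are needed when different aldehydes are being assessed as sensitizers, because methylglyoxal works alongside copper and para-hydroxybenzaldehyde works when given a day before it. This procedure compares lines under one aldehyde, already at its established timing, so a shared schedule is correct.

1. Bring all lines to the same growth phase and density, so that their starting condition does not pass for a difference between stocks.
2. Dilute methylglyoxal just before use, and choose one dose that is nontoxic to every line. This keeps direct aldehyde toxicity out of the comparison.
3. Add it together with copper in every line. Varying the timing between lines would confound stock with treatment.
4. Apply the same series of copper concentrations throughout, because the informative concentration changes between runs.
5. Keep untreated, copper-only and methylglyoxal-only cultures of each line in parallel, so that each has its own baselines.
6. Plate everything after 10 days at 37°C to keep exposure equal.
7. Repeat with independent cultures to gauge ordinary variation, then compare surviving fractions directly at each copper concentration.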